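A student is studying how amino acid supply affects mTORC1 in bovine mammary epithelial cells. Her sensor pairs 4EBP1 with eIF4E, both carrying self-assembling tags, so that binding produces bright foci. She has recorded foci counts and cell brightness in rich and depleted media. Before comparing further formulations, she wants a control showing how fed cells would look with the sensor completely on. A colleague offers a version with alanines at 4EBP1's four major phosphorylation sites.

Use a control in which alanine replaces every serine and threonine of 4EBP1.

**Question 1. Why go beyond the colleague's construct?**

With only the four major sites removed, a multivalent sensor can still form more foci when mTORC1 is inhibited. Its signal in fed cells then falls short of the maximum. Additional regulated sites are the likely reason. They are unmapped, so adding one guessed substitution is unreliable.

**Question 2. What if she worries that so many substitutions cause clumping?**

She should keep the four major sites and mutate only the other serines and threonines. That version should respond like wild type. She could also obtain constitutive foci by changing the RAIP docking motif to alanines, although less is known about that option.

**Question 3. How will she know the control works in bovine cells?**

She must test it, since the supporting evidence is from human lines and other laboratories' findings are inconsistent. After establishing an effective Torin1 treatment with wild type, starting near 50 nM for 12 hours, she should compare equally bright cells for each construct, including her colleague's. A valid control scores just as high with vehicle as with Torin1.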